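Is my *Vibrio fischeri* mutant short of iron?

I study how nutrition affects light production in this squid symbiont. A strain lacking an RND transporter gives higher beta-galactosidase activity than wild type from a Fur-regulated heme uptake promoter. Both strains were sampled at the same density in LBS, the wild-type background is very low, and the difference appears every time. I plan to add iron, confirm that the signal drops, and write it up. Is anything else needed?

A reporter reflects every regulator acting on its promoter, so neither reproducibility nor low background shows that Fur is responsible. In *V. cholerae* growing in LB, loss of RND efflux raises *hutA* through the Cpx envelope stress response while other Fur targets hold steady. Extra iron switches Cpx off there, as does eliminating siderophore synthesis. Your rescue could therefore work in cells that were never starved.

That knowledge rests on one strain background, so first establish what else regulates your promoter in *V. fischeri*. Then proceed as follows.

1. Assay about three additional Fur targets from separate operons under identical conditions. Divide mutant activity by wild-type activity for each. Starvation predicts a coordinated increase.
2. Measure a *cpxP* fusion to see whether Cpx is active.
3. Delete *cpxR* from both strains and measure every elevated reporter in all four. This reveals whether the difference requires CpxR.
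4. Confirm that the reporters can sense shortage. Start near 130 µM dipyridyl for an hour, with and without equimolar iron. Include the *cpxR* deletions, because chelation can activate Cpx and some Cpx targets respond to iron independently.
5. Compare growth in low-iron and supplemented medium, with siderophore synthesis intact and removed. If removing synthesis cures a defect, suspect harm from retained siderophore rather than poor iron acquisition.

If several targets stay high without CpxR, you have support for Fur derepression. If only your original fusion rises and the rise needs CpxR, attribute it to Cpx and report no evidence of iron limitation in LBS. That would not exclude starvation in another medium, or local iron loss from respiratory proteins, which is still only a proposal. A lone rise that survives the deletion suggests some other regulator.

For now, write that expression is increased and iron status is undetermined.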